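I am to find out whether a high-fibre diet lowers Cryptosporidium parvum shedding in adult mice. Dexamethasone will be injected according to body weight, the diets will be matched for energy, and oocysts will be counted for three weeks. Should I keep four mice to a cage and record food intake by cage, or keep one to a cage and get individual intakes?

Diet might change how much the mice drink, but the steroid is injected, so its dose won't follow their thirst. What bothers me is rearranging their lives to sharpen a secondary measurement. Conditions imposed for the sake of one readout act on the whole animal, and may shift the readout I care about most.

I would be buying intake records with isolation, and paying in oocysts. Nobody knows why, but only around 60% of these mice shed when housed alone, against 90–95% in fours, and their counts are far lower. Even allowing for the slim evidence, my control diet could give so little shedding that a benefit of fibre would vanish.

Since solitary housing can undermine the controls, I'll use fours and settle for weighing each hopper. Diets will be randomized to whole cages. Each marked mouse will leave its companions for only ten minutes or so, to provide pellets in a clean beaker. I'll average its counts over time, retain nonshedders, and analyze log(mean + 1) with a random cage effect.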